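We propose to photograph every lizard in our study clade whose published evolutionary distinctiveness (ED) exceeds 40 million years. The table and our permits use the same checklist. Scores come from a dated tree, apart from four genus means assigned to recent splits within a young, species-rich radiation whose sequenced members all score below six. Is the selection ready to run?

Mismatched names would be the usual objection, but the shared checklist removes it.

I paused instead over the four borrowed values, since estimates taken from one group can misrepresent another. Imputed ED can run about 40% high with genus means, or up to about half low when relatives' scores are shared out. Reports differ between labs, so any imputed score that could decide a place should be checked against complete dated trees or independent divergence dates.

To do harm, though, it must belong to a plausible contender. These four are recent offshoots of a crowded, low-scoring radiation, and even doubling their scores leaves them under twelve against a cutoff of forty. Apply the threshold to the table as it stands.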